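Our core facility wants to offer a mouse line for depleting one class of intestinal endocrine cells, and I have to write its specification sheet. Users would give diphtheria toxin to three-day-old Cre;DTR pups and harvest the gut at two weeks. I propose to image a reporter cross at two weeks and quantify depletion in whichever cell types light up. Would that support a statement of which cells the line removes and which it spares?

It would support the first half of that statement for the cells you count, but it could leave some losses off the sheet. You would be letting fluorescence at harvest choose what to examine, eleven days after treatment.

There is a precedent in the brain. The thalamic driver Slc6a4-Cre (208Ito) marks cortical layer 6 faintly in newborns, and that signal is gone a week on. Toxin given at birth nevertheless cuts the layer's Tbr1-positive neurons by about half in somatosensory cortex. This does not establish that your gut driver does anything similar, but it justifies an earlier look.

Collect reporter tissue on day three as well as day fourteen. Any cell type with even a trace of label in either set belongs in your counting panel. Identify those types by their own markers, sample equal lengths of matched gut segments, and give each as a percentage of its count in Cre-negative littermates that received the same toxin dose. For any unexpected loss, stain day-three tissue for the receptor.

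Print both maps and the percentages, along with the dose and ages, and list a labeled cell type as spared only when its count supports that.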